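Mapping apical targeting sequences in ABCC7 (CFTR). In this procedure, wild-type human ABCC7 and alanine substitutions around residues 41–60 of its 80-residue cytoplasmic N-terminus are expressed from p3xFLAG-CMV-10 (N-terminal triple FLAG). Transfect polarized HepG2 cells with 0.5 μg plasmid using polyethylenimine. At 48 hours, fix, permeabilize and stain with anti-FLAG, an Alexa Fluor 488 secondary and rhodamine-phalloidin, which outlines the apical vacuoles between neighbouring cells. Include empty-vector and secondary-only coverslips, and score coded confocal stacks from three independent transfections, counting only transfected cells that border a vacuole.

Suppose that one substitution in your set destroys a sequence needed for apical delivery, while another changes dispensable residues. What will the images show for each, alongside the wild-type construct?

Wild-type ABCC7 and the dispensable-residue mutant will both show green FLAG staining concentrated on the red actin ring of the apical vacuole, with some intracellular protein still in transit. The targeting mutant will leave that ring largely red, with its green signal in the cytoplasm as a network or puncta, and possibly at the basolateral membrane. Both control coverslips should show only background green.

Could the N-terminal tag itself prevent apical delivery? It would have to mask or disrupt the targeting region, which is unlikely for a short, hydrophilic peptide some 40 residues away. Every construct also carries the same tag, so loss of the apical staining seen with wild type is attributable to the substitution.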